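An assumption locked into a model passes its error to whatever remains adjustable.

Estimating dengue prevalence without confirmed diagnoses often assumes that cases and non-cases have the same blood profiles at every hospital. Other differences between sites then probably masquerade as prevalence, which can read substantially high.

For liquid-like protein condensates, assuming one relaxation mode lets researchers read network rearrangement time from where the elastic and viscous moduli cross. A second, faster mode with appreciable viscosity can make that time far too short.

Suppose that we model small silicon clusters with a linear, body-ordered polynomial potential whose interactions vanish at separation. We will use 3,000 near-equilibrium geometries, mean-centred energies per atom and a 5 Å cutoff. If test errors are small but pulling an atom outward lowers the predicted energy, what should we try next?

Here too, a quantity is imposed without being tested, leaving the other terms to compensate.

| Case | Imposed | Affected |
|---|---|---|
| Dengue | Identical profiles | Prevalence |
| Condensate | One mode | Rearrangement time |
| Silicon | Free atoms at the mean energy | Interactions |

In molecular atomic cluster expansions, mean-centring can turn even unsampled torsion barriers into drops, probably because no binding well is required. For silicon this is a suspicion, but it could make stable clusters seem fragile.

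Rather than adding a fitted term, as for condensates, obtain the value independently. Compute an isolated triplet silicon atom with the training settings, and fix the one-body term there. Refit without centring or a free intercept, accepting slightly worse test errors. Then compare both models with a directly calculated pull. If the reference was responsible, the false drop should disappear.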